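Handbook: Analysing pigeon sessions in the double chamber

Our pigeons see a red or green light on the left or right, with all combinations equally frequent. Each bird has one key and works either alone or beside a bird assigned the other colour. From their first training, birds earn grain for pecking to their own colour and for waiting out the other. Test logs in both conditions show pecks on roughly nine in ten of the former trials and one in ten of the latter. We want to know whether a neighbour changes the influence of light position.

Use the standard comparison. Solo scores become uninformative when animals raised on two-choice trials respond every time, fixing accuracy at 50% for both light positions. Our logs show that these birds wait selectively, so they need no additional training.

1. Score correct pecks and correct waits as successes, because both follow the colour rule.
2. Label trials compatible when the light appears on the side assigned to its colour. Use identical labels in both conditions so that the effects are comparable.
3. Report each bird's accuracy and both pecking rates, because a difference score alone hides how well it performed.
4. Fit a binomial mixed model with compatibility, condition and their interaction. Include bird as a random effect, because its trials are related. The interaction answers our question.
5. Inspect the solo estimate and its confidence interval. Published results are inconsistent, so our own birds must tell us whether position matters alone.
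6. Add a matched nonsocial condition before attributing a pair-only effect to co-representation, because a neighbour also supplies a spatial reference.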